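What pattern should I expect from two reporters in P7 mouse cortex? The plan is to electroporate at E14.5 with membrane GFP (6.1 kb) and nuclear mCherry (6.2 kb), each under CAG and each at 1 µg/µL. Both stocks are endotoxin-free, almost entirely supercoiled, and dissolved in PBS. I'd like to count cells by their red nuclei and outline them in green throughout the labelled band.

**Best answer:** With two separate molecules sharing one electric field, it's sensible to ask whether they will keep pace. If one lags, distant cells may receive only the other. This probably explains why, in unequal pairs, the bigger plasmid leans toward later-born, superficial neurons and the smaller also appears in an earlier-born fringe beneath them.

Such sorting needs a difference in mobility, arising from length or supercoiling. Your plasmids are within 2% of each other in length and are both supercoiled, which are just the conditions for co-expression.

Expect one band in layers 2/3, with most labelled neurons showing a red nucleus inside a green outline and no systematic depth offset between colours. Mix them as you propose and count across the whole band.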